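How much of a result belongs to the stock in which it was obtained? Fly geneticists test whether mutant mothers produce defective embryos by comparing them with the inbred parent line. That line may itself hatch poorly, apparently through very early arrest, so two different failures give similar totals and the mutation seems harmless.

Worm researchers stimulate egg-laying neurons with light through the transgene wzIs30. For unknown reasons, two copies leave those neurons malformed in some animals. Matched controls may not cancel the damage, because a mutant may be more susceptible. In each case, a supposedly neutral background acts on the process being measured.

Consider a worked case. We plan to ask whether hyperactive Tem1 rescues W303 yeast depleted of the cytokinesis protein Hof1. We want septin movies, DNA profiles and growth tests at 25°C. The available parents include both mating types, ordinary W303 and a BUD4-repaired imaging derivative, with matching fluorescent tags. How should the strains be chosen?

Either parent might shape the outcome while appearing merely to house the experiment. Ordinary W303 resembles the flies in having an old defect, a truncation of the septin stabilizer Bud4. The repair resembles the worm transgene, an aid to measurement that may affect mutants differently from controls. Using repaired cells throughout could understate rescue, while mixing parents across assays could exaggerate it.

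Under DMA2 overexpression, this dependence is established but unexplained: TEM1-Q79L restores septin clearance and proliferation with either allele, and division by cytometry only with the truncation. For Hof1 depletion it is only a suspicion, to be settled by making BUD4 a factor.

Construct control, depleted, suppressor and combined strains in each parent, and confirm the defect in both. Profile and spot all eight. Film the repaired four and the truncated depleted and combined strains about every two minutes. Score clearance, constriction, division and growth individually within each background before comparing the two.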